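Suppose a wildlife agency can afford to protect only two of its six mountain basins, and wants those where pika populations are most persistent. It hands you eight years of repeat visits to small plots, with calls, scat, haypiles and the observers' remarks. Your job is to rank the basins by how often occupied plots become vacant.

That ranking depends on getting each year's occupancy right, because one mistaken record can create a colonization followed by an extinction. So grade every observation first. Fresh, mucus-bound scat confirms presence. Loose scat may be old, and a call may come from outside, so both stay ambiguous. Next, give each sign one detection probability for occupied plots and another for empty plots, fixing the second at zero for confirming observations. Those confirmations let you estimate both. Only then calculate turnover, checking whether error rates differ among basins.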